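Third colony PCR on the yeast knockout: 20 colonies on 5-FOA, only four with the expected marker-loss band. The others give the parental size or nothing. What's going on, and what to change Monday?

Probably nothing is wrong, and you may already have your knockout. 5-FOA selects for loss of URA3 function by any route, so a mixture is normal, and four out of 20 is a workable yield. I'd spend Monday confirming those four.

The parental bands depend on your design. In a pop-in/pop-out, recombination can either leave the deletion or restore the wild-type gene, and wild type often wins if the homology arms are unequal or the mutant grows slowly. If "parental" means the URA3 cassette is still there, those colonies most likely have a mutation in the marker. The blanks are probably failed reactions, from too many cells or a product too long for colony PCR.

Streak the four for single colonies, then check that they fail to grow without uracil and do grow on glycerol, which excludes petites. Make clean DNA by boiling or bead beating, or use lithium acetate and SDS followed by ethanol precipitation. Run one PCR with primers outside the homology arms and another within the deleted ORF, alongside wild type, the marked parent and water. You want the short flanking product and no internal product, since a second copy of the gene can hide behind a correct deletion band. Sequence the junction and freeze two or three isolates.

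If you need to screen more, heat a barely visible dab of fresh cells in 20 µL of 20 mM NaOH at 95°C for 10 minutes, spin, and use 1 µL per 25 µL reaction. Keep products below 1 kb and include a control locus so that blanks are interpretable.

Only if all four fail would I repeat the selection. Grow several independent, verified integrants overnight in YPD and plate on 1 g/L 5-FOA, so that one early marker mutant cannot dominate. If every isolate retains the ORF, delete one copy in a diploid and dissect tetrads to see whether the gene is essential.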